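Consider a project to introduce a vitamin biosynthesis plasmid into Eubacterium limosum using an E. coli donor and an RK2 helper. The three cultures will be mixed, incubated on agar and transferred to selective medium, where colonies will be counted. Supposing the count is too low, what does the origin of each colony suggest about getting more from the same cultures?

Try spreading 100 µL of concentrated mixture on well-dried, anaerobic plates poured about two weeks earlier. Each colony traces back to a transfer, and transfer requires contact. Less liquid and drier agar probably keep cells closer, so cell numbers alone need not determine the count. In helper-assisted matings into one Clostridium ljungdahlii strain, fresh plates and large volumes each do reduce yield. That is not established for E. limosum, so run your usual conditions alongside, with equal cell numbers and identical selection. Count transconjugants and keep whichever setup gives more.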